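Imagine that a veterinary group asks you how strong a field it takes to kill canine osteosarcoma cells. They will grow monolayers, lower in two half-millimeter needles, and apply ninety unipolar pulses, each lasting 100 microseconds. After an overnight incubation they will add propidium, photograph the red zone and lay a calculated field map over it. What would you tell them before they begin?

A specialist's eye goes straight to those hundred-microsecond pulses on a half-millimeter cathode, and then to the overnight wait. In mouse colon carcinoma monolayers, that pulse and needle combination bubbles furiously at lethal doses. We suspect the bubbles bend the field. We know the calculation leaves them out. And in those cultures the red zone is widest at two to four hours, after which it stays the same or closes in. Read a smaller zone, and you assign the cells a higher threshold.

Does that hold for dog bone tumor cells? It isn't established, and results already vary from one lab to the next. Treat it as something to plan for and test.

Here is the recipe I'd hand them. Take hollow stainless steel electrodes, 1.2 millimeters for the cathode and 0.5 for the anode, with centers 2.2 millimeters apart. Calculate the field for exactly that pair at one volt. Treat different wells at two voltages, aiming for borders 0.3 to 1 millimeter from the anode. Wait two to four hours and add 75 micromolar propidium. Now start at the anode's center and go sideways, perpendicular to the line joining the electrodes, until you reach the border. Look up the field there and multiply by the voltage. Other voltages or directions might serve equally well.

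Next comes their test. They run their highest-charge train on a thin cathode and a wide one, looking for gas. If both bubble, they try more width or less charge. They stain separate replicate wells early and at twenty-four hours, include unpulsed controls, and give each electrode pair its own calculation.

If the borders agree, overnight is fine. If the zone grows, they stain later. If it shrinks by more than wells normally differ, they stay early and confirm death another way, since a red cell might yet reseal. So tell them to order the wider cathode and plan on same-day staining.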